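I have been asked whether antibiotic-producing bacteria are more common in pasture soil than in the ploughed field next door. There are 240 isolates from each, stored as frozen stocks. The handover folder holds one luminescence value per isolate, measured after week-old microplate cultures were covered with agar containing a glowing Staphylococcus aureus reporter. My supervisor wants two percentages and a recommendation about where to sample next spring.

Most people would count the wells below half the control brightness and compare the fields. I cannot trust those counts. In an agar overlay, a poorly diffusing antibiotic can clear the centre yet leave a shining rim, which the reader includes in its total. A field rich in such producers would look falsely poor. Meanwhile, a field rich in fast growers could look productive through competition alone. No new cutoff will reliably untangle these numbers, so I need to repeat the assay with the reporter in broth.

1. I will mix isolates from both fields across black plates, in triplicate, on 100 µL of agar per well. They get seven humid days at 30°C, and I keep a reporter-free replica.
2. I will subculture overnight reporter 1:100 in LB at 37°C to an OD600 of 0.4, adjust it to 5 × 10^7 CFU/mL, and dilute it 1:100 into nutrient broth.
3. Each test well gets 100 µL. Every plate also needs reporter-only wells, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer.
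4. I will incubate humidified at 30°C and read at 24 and 48 hours.
5. I will count only signals at or below blank mean + 4 × blank SD, checking that my known strains sort correctly. Relaxing this would mostly admit competitors.
6. I will image a plate for rims and calculate Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean), aiming above 0.5.
7. I will confirm hits by inhibition zones and test extracts in broth where no zone appears, since competition or strong acidification can also darken wells.

Only then will I divide each field's confirmed producers by its number of isolates tested. Weak producers will escape, so my recommendation will rest on the share with strong activity against this reporter.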